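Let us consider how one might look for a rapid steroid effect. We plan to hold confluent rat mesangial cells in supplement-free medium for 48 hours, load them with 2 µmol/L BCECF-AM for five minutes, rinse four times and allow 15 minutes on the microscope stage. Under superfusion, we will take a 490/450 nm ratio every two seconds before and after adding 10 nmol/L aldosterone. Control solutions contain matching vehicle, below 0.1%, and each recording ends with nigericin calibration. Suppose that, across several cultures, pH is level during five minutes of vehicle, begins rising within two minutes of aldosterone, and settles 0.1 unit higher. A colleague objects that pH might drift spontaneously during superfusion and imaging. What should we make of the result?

We should take the result as good evidence that aldosterone rapidly raises cytosolic pH in these cells, by about 0.1 unit.

Drift is a reasonable thing to ask about, but we have already looked for it in each recording. The cells have had 15 minutes to settle, and their pH then stays level through five minutes of vehicle under the same superfusion and illumination. Drift fast enough to add 0.1 unit within minutes would be obvious in that baseline, which contains about 150 readings. To explain our traces, it would have to be absent throughout the vehicle period, begin just after we add the hormone, and then level off, and it would have to do so in culture after culture. We have no reason to expect such timing from dye leakage, bleaching or slow recovery from loading, which would be under way from the start.

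The measurement also suits the size of the change. Taking the 490/450 nm ratio largely cancels changes in the amount of dye, nigericin calibration converts each recording to pH, and the matched vehicle means that the solvent is present both before and after the switch.

We can therefore report the mean rise and its time of onset, using cultures as the replicates. An onset within two minutes is too quick to be readily explained by transcription and new protein synthesis, so it points to a rapid, nongenomic action of the steroid.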